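When does a positive result promise too much? Take the P2X7 receptor, which can open a large membrane pore. People detect this with ethidium, but that small dye also enters cells that shut out a bigger one. The signal is real, though the large pore may be missing.

Or take a bacterium lacking a chromosome partition protein. Insert a good gene beside the bad one and the blot looks normal, yet segregation stays faulty, and we don't know why. These cases share a logic: the assay asks less than the job does.

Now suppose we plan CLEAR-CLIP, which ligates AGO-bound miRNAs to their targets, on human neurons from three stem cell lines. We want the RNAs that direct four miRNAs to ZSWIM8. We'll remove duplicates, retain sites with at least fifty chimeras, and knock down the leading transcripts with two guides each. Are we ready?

Again the assay asks less than the job, so it will pass candidates that can't finish. Ligation, like dye entry or a band, is the lesser achievement. Degradation usually takes extensive 3′ pairing as well, which probably explains why counts can predict it poorly in mouse CLASH. Our cutoff could keep ordinary targets and discard the trigger. That remains a suspicion here, and laboratories don't all agree.

So drop the cutoff, and read chimeras as binding. We can't assay function at every site, so we need filters particular to this pathway: a perfect seed match, at most seven consecutive mismatches beyond it, six consecutive pairs among the last 13 nucleotides, and both paired segments conserved. Rank by predicted energy of the 3′ region alone, and see where known triggers land before ordering guides.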